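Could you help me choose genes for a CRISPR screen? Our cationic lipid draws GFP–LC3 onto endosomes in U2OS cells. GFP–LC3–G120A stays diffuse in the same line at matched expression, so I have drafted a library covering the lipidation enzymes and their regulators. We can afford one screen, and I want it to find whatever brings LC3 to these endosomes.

Before ordering, express each reporter separately in parental and ATG5-knockout U2OS, confirming that the knockout lacks LC3-II after chloroquine. Your cells still lipidate their own LC3, which might outcompete G120A even at matched expression. Count endosomal puncta, subtracting each combination's vehicle baseline. If both reporters respond in knockouts, lipidation is dispensable and your library could miss the recruiter, so broaden it. If only normal GFP–LC3 in parental cells responds, and knockouts still form those endosomes, keep your draft. Nobody knows how often such masking affects chemical stimuli, so either outcome is possible.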